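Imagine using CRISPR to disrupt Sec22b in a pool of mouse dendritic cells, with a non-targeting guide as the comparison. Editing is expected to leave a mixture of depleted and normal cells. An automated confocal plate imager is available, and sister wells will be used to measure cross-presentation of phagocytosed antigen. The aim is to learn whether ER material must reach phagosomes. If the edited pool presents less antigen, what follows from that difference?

The usual reasoning equates the presentation deficit with the contribution of ER delivery. Its flaw is the assumption that the manipulation changes nothing else that affects presentation.

Begin with how the signal arises. Write presentation as P = f(E, I), where E is ER delivery and I is IRAP function, with other influences held constant. IRAP belongs in this expression because dendritic cells without it cross-present poorly and mature their phagosomes faster, although calnexin and TAP arrive normally. The experiment measures

ΔP = f(E edited, I edited) − f(E control, I control).

This isolates E only if the change in I is absent or has no effect. One difference cannot resolve two unknown contributions.

Next, ask whether I can be assumed constant. In mouse bone marrow-derived dendritic cells grown with GM-CSF, the Sec22b hairpin TRCN0000115089 almost abolishes peripheral staining for IRAP and syntaxin 6, two storage endosome markers. TAP and LAMP staining stays normal, so neither can stand in for them. Whether gene disruption causes the same loss isn't established, which means it must be measured in the edited pool.

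Finally, consider what a well average contains. If a fraction q of cells is depleted, the mean marker signal is q × M(depleted) + (1 − q) × M(normal). Normal cells dilute any loss, so the informative comparison is made cell by cell. The procedure follows from this.

1. Co-stain edited and control wells for Sec22b with IRAP, and for Sec22b with syntaxin 6.
2. Turn off automatic exposure adjustment and use identical, unsaturated settings.
3. Segment the cells and extract Sec22b and peripheral marker intensities.
4. Plot each marker against residual Sec22b.

If both markers hold steady in well-depleted cells, the usual reading is reasonable in this respect. If they fall markedly, report ΔP as an effect of editing and obtain independent evidence before assigning it to E.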